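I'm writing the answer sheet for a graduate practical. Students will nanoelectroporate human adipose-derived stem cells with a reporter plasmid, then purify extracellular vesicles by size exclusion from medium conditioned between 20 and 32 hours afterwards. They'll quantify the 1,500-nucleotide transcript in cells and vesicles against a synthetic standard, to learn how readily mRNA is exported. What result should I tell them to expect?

The class will set something off once and inspect only its aftermath. Where the products of an early response are removed and replaced, the later population gives too small an impression of it. After a gene needed by mouse sperm precursors is deleted, for example, the deficient cells die off, and late samples mainly show cells that escaped deletion.

Your medium change at 20 hours does the removing, and vesicles made afterwards are the unrepresentative remainder. Expect abundant transcript in the cells and little in the vesicles, from which students will wrongly infer that it is barely exported.

Export is actually under way by 4 hours and peaks at about 8, together with cellular mRNA. It then drops sharply, possibly because the cells recover from poration, whereas particle release peaks around 12 hours and cellular mRNA stays high through 32. Have the students collect from 0–16 hours, count particles and treat the RNA with DNase. Loading can vary with the construct, so pilot that window with your reporter before putting a figure for copies per vesicle on the answer sheet.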